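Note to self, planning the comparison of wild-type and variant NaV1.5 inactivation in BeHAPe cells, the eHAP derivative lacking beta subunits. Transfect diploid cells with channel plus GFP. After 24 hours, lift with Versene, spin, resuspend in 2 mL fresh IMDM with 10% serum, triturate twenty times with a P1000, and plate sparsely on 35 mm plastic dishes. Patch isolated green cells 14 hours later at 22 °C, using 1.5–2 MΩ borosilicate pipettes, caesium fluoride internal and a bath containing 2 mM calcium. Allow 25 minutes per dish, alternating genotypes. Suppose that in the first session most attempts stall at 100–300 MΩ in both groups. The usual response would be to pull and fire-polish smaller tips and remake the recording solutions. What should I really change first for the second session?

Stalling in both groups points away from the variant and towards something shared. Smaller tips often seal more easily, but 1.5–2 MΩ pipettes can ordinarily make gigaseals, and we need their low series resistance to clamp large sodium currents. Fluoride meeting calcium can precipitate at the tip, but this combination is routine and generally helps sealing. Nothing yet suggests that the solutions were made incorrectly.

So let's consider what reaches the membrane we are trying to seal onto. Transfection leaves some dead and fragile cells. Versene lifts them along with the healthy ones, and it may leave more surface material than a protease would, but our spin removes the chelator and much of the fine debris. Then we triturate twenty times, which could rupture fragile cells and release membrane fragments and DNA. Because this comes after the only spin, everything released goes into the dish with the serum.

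Handling rough enough to rupture some cells may also alter the survivors, and those are the ones we patch. We can tell the two problems apart by looking. Loose debris should move with a gentle rinse, whereas bulges in the cell's own membrane will remain attached.

Which we would find cannot be predicted from these facts. Limited experimental evidence indicates that BeHAPe cells bleb readily, and that the blebs prevent good seals. Shear is one trigger. The other, which our protocol gives no reason to guess, is resuspension in fresh medium. Cleaner dishes and fewer strokes would therefore leave part of the problem untouched.

We should first change how we replate. We will collect medium from a culture kept for a week after confluence, filter it at 0.22 µm, and use it for washing, resuspending and plating the cells after Versene. A pass through 10 µm nylon mesh, followed by minimal pipetting, replaces the twenty strokes. The next day we rinse gently with bath to clear debris, inspect for blebs, and patch smooth cells within our 25 minutes, using the same tips and solutions. This should improve sealing, though some cells will still bleb.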